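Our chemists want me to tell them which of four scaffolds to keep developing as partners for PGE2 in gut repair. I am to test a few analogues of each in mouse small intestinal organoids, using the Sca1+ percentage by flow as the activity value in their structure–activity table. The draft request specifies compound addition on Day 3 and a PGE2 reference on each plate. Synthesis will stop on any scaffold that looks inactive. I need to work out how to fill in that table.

The costly mistake here is a false "inactive," because nobody will revisit an abandoned scaffold. The dosing day could produce one. Melatonin enhances PGE2 induction of Sca1+ cells in this system when added on Day 1, yet scores as a non-enhancer on Day 3. The PGE2 reference responds on both days, so it can't protect me.

Melatonin raises YAP activity only at the earlier of those ages. Perhaps it can hold up existing activity without being able to start any, but that is conjecture. Nor do I know whether our analogues share its timing. I'll base the table on measured enhancement.

First, I'll amend the request to Day 1 pretreatment. Every analogue gets wells with and without subsequent 500 nM PGE2, alongside vehicle and PGE2 alone. I'll run 500 µM melatonin the same way, expecting smaller organoids with fewer buds. That effect reverses and doesn't involve increased death.

Second, I'll keep controls at the same age as their test wells. Young cultures respond more to PGE2, and I don't want the chemists attributing that to a substituent.

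Third, the number I enter will be the combination's rise over vehicle, minus the analogue's rise, minus PGE2's rise. Only values consistently above zero across three independent cultures count as enhancement.

Fourth, if anyone supplies negatives from late dosing alone, I'll retest those analogues. I'll divide one passage between Day 1 and Day 3, hold exposure times equal, and run vehicle, analogue, PGE2, analogue plus PGE2, and melatonin plus PGE2 at each age, again in three cultures.

If just one age works, that becomes the assay age for that analogue, although it tells us nothing certain about mechanism. If both work, either will do. Failure of Day 1 melatonin along with the analogues sends me back to troubleshooting.

I'll list dose and age beside every entry, and recommend stopping a scaffold only after its analogues fail on Day 1 in runs where melatonin succeeds.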